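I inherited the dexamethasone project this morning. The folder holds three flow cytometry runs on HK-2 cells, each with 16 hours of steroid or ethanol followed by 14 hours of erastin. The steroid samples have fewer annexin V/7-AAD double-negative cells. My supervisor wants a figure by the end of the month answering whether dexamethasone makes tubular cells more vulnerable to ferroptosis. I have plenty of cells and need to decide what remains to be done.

Above all, I need to extend sampling until most controls have died and read the direction separately at each time. I'll use 14, 18, 24 and 30 hours, with pretreatment unchanged.

My instinct says the controls will merely catch up, but they could pass the steroid group. Glutathione loss favors early death, while receptor-driven ferritin induction may withhold enough iron to protect later. Repeating the 14-hour run would never reveal that, and a curve area could average it away.

I'll calculate R as steroid-plus-erastin viability over ethanol-plus-erastin viability within every run and harvest. To write "reversal," I need R convincingly below 1 early and above 1 later, plus a treatment-by-time interaction. If either group's dead fraction falls, I'll look for lost cells or regrowth.

Sister wells, including steroid alone, will provide glutathione, ferritin and FerroOrange readings in both phases. Ferritin alone won't settle anything, because it can rise during sensitization. I'll confirm any late protection by LDH and C11-BODIPY, and check ferrostatin-1 and deferoxamine rescue. The iron mechanism is unproven, so claiming it would require ferritin knockdown or iron repletion.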